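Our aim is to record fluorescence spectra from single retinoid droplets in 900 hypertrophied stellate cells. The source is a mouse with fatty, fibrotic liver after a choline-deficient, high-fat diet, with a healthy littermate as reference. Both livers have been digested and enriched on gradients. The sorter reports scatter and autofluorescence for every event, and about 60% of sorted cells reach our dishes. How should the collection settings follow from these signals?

Put a ceiling on side scatter and collect the medium band of green-bright cells. Although droplets scatter light, the strongest scatterers mostly emerge opaque, with fluorescence spread through the cytoplasm. The detector totals each cell's light regardless of its location, so these cells pass as pure. The procedure follows from that ambiguity.

1. Each measurement must represent one cell. With a 100 µm nozzle at about 25 psi, reject debris on logarithmic forward and side scatter, then reject doublets. Stain an aliquot with SYTO16 if the cells are hard to find.
2. Hypertrophied cells' droplets emit green, while quiescent cells' droplets emit only blue. Record logarithmic green fluorescence with 488 nm excitation and about 513/26 emission, setting its floor above the littermate's cells and the dim population.
3. The remaining distinction lies at high scatter values, which logarithms crowd together. Make the scatter axis linear. Because 488 nm light also excites the droplets, preferably read scatter at 561 nm, although the size of that benefit is unmeasured.
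4. Only microscopy reveals where fluorescence sits. Test-sort medium and high bands, and tally 100–200 cells apiece as intact, opaque or non-fluorescent using phase contrast and green fluorescence. Define f as cells fluorescing only in distinct droplets divided by all cells tallied.
5. Raising the ceiling admits increasingly opaque material, so stop where that material starts to dominate. Try a lower ceiling if too much remains.
6. Even the medium band is only about half intact. Obtaining N intact cells at recovery r requires at least N/(f × r) events. Here that is 900/(0.5 × 0.6) = 3,000, to be revised with your measured f.
7. Opaque cells become more common in culture, so reinspect the collection and record from visibly intact cells that day.

The cause of the opacity remains unproven, and experience covers just one diet and instrument. Preparations vary widely and channel values do not transfer, so locate the boundary on your own material.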